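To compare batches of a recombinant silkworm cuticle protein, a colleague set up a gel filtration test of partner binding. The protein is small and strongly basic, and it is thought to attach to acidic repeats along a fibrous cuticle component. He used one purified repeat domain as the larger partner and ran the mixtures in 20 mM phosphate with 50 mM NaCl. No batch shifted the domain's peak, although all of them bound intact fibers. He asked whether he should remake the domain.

The buffer deserves attention before the domain does. A fiber offers many contacts at once, whereas one repeat may depend on a weak attraction that ions readily screen. Such a pair may get through a column at 5 mM NaCl yet mostly separate at twice that. His buffer has ten times as much, and the phosphate adds over 40 mM of ionic strength.

He should move both proteins by dialysis into 20 mM HEPES, pH 7.2, with only 5 mM NaCl, and run the column in it. After five minutes on ice with the basic protein in twofold molar excess, the sample must still be clear. Surplus protein may stay on the resin until a salt wash, and that is no reason to add salt to the run. He should score shared fractions on gels against runs of each protein by itself.

These concentrations are only a tentative guide, so a series at 5, 10, 20, 50 and 150 mM should follow. Before grading batches, he should also check for nonspecific sticking by column-free thermophoresis in running buffer with 0.05% Tween 20, including a repeat whose suspected contact charges are neutralized.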